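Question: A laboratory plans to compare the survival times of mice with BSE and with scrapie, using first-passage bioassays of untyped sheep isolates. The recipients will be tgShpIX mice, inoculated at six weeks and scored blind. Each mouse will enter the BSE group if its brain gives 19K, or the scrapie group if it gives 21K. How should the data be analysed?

Model answer: The groups depend on one marker imported from another host. Where a marker proves to be shared, one group inherits another's members and properties. Thus CD4, absent from mouse B cells, inflates T-cell counts in rats, where some B cells carry it.

Here, BSE survival times could be credited to scrapie. Reference goat BSE sometimes gives 21K in tgShpIX, although another line with the same sequence gives only 19K. Sheep BSE may do likewise.

Classify isolates before comparing survival. Test each in ovine ARQ, ovine VRQ and bovine PrP mice, checking with sheep references that BSE transmits least efficiently in VRQ. Combine that profile with individual blots, leave conflicts unclassified, and keep all mice from one isolate together.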